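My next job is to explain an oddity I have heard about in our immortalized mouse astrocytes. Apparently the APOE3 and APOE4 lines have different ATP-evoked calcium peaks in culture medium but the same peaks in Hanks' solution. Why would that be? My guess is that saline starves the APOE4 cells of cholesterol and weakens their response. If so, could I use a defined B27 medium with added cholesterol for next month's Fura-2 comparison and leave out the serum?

I have the wrong line changing. APOE4 peaks stay the same without serum. It is the APOE3 peaks that rise, within 2-5 minutes, closing a gap of roughly 2.5-fold. In saline those cells let in more calcium and release more from the endoplasmic reticulum.

The restraint comes from serum's lipoprotein fraction, and lipoprotein-deficient serum hides the gap just as saline does. The active molecule is unknown, so cholesterol is only my guess, and I cannot build a replacement bath on it. B27 alone leaves APOE3 peaks raised even overnight. What does bring them down is five minutes back in complete serum.

To look at withdrawal, I will give sister coverslips 2-5 minutes in medium with lipoprotein-deficient serum, then return some to complete serum for five minutes before recording. Those will be separate groups.

For next month's genotype comparison, I will measure the rise above baseline after 100 µM ATP in DMEM with 10% fetal bovine serum, using that medium for the washes, the perfusion and the ATP dilution.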